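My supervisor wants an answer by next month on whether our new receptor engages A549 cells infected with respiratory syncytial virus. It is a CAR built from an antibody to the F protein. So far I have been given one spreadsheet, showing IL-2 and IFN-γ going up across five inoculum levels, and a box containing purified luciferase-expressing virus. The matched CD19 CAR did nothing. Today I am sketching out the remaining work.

Two stories fit this spreadsheet. In one, T cells bind F on A549 membranes. In the other, they bind F on virions budding into the medium. Both predict more cytokine with more inoculum and a silent CD19 CAR, so repeating the titration would settle nothing. A UV-inactivated inoculum would also miss the issue, as it yields no progeny.

1. Above all, I must find out whether virus is enough, which cannot be assumed for a new CAR. Each well gets 50,000 T cells, no A549 cells, and 0, 0.5, 1, 2, 4 or 8 infectious units of purified virus per cell. Anti-F, CD19 and non-transduced populations run side by side, each with an anti-CD3/CD28 control. Cytokine at 24 hours from only the anti-F population means virion recognition.

2. I should quantify released genomes by RT-qPCR at all five inoculum levels. Comparable cytokine from cocultures and genome-matched virus wells would keep the second story alive. Subtraction is out, as it assumes additivity.

3. I should pick the coculture day from F staining of intact cells, because total staining can turn positive well before the surface does.

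4. My independent readout will be lysis. That is six-hour coculture supernatant luciferase divided by supernatant luciferase from infected cells alone, and it must exceed the non-transduced value. F-transfected, uninfected targets will show whether cell-bound F suffices for activation.

5. If viral load falls, secreted factors may be responsible. Transferring cell-free medium to other infected monolayers, with or without cytokine-blocking antibodies, will test that.

6. CD19-expressing A549 cells, infected at each level and paired with the CD19 CAR, will expose any suppression by infection. Virion stimulation might conceal it, although this is unproven.

My supervisor gets a yes only with support from steps 3 and 4. While step 1 is pending or positive, I will say the cytokines reflect F on cells, on particles or on both.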